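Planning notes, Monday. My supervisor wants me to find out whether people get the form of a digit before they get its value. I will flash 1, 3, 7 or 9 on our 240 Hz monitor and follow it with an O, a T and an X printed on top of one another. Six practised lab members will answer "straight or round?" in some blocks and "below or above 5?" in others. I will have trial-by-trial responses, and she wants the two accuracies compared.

Matching average difficulty won't be enough. This mask hides 1 and 7 better than 3 and 9, and shape, which groups the hard pair, typically beats magnitude, which splits it. Guessing "straight" after seeing nothing is the likely reason, though shape may also need less information.

So I need each digit's visibility. I'll add a present/absent task with half its trials blank, and run all three tasks at onset intervals of about 8, 17, 25, 33, 50, 67 and 100 ms. At 100 trials per task per interval, that means three hours each.

I'll fit each person's hit and false-alarm rates with accuracy = s + (1−s)g, where s = 1−exp(−(interval/α)^β) is the chance of seeing the item. Each digit gets one α across tasks, blanks get their own, and β is common. One guessing rate per task sets g, the chance of guessing that item's correct answer.

Then I'll refit with one α per task instead. If the digit version's AICc is over 10 lower, I'll write that the gap need not reflect different processing, although a task effect isn't excluded. Otherwise I'll report it as unexplained.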